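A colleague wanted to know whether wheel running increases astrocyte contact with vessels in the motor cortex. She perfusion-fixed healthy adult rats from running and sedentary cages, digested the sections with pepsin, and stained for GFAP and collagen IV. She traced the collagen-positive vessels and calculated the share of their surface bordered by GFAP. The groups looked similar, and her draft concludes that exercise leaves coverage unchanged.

Her conclusion reaches beyond what she traced. Even healthy rats, prepared this way, often lack collagen IV staining where GFAP wrapping is densest. If running produced more such segments, they could vanish from her tracings and conceal an increase. This bias has not been quantified, so she needs to measure it.

For now, she should restrict the claim to collagen-positive segments. To answer her question, she needs a separate vessel label that remains continuous through dense wrapping and preserves GFAP relative to ordinary fixation. A cold-perfused fluorescent dextran–acrylamide cast is worth validating. Limited mouse evidence suggests that tomato lectin can label incompletely and fluorescent gelatin can depress GFAP staining.

She should trace only the validated channel, set a common contact distance from the offset of clearly apposed processes, and calculate 100 × surface within that distance of GFAP / total surface for every rat. Recalculating with collagen-positive segments alone will show how far the first approach shifted each group.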